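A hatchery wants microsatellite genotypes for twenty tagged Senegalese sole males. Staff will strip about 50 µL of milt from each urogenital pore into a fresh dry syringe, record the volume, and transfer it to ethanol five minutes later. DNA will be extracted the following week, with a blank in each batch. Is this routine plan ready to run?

Model answer. The samples stand briefly without preservative, and unpreserved material can drift from its original state. Refrigerated respiratory syncytial virus, for example, loses the original shape of its fusion protein although the protein itself remains detectable. Likewise, sole sperm lose motility within minutes undiluted, probably activated by the urine that accompanies them.

Such a change misleads only if it affects the property being measured. Motility may well fall here, but the hatchery is reading DNA repeat lengths. A spent sperm carries the same alleles as a vigorous one, and any cells in the urine come from the same fish.

The plan is ready. Collect dry, label each tube with the fish's tag, preserve in ethanol and genotype as usual.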